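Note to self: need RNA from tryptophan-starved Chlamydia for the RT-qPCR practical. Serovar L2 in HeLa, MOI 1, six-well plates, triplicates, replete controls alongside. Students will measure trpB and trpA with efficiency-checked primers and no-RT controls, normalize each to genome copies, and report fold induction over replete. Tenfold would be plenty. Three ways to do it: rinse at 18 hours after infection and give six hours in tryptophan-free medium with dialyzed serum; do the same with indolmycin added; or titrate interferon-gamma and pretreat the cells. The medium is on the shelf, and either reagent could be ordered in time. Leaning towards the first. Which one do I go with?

What the students will measure is trpB and trpA transcript per chlamydial genome, relative to replete wells. For that to show a starvation response, removing tryptophan from the medium has to lower it inside the inclusion, TrpR has to release the operon, and the bacteria have to be active enough to transcribe it.

Serovar L2 has an intact, tryptophan-regulated trpRBA operon, so the defects of ocular strains are no concern. At 18 hours the population is mainly growing reticulate bodies, which are transcribing and consuming tryptophan. The least direct step is depletion, because HeLa cells hold a pool of their own and recycle some from protein. But the rinse removes carryover, dialyzed serum removes the main hidden supply, and host and bacteria both keep drawing on what remains. You only need the level to fall enough to relieve repression, after which transcripts accumulate quickly. Starting from a strongly repressed baseline, six hours should give you tenfold, although the exact figure will vary.

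Could the ratio mislead? Replete bacteria will replicate more during those hours, but dividing by genome copies accounts for that, and avoids relying on a housekeeping transcript that starvation might change. The no-RT controls will expose DNA contamination, and the primer efficiencies are already checked. The operon could relieve the starvation by making tryptophan, but only with indole, which you aren't supplying.

Indolmycin inhibits tryptophanyl-tRNA synthetase, so it mimics starvation at translation, whereas TrpR senses free tryptophan. It would add a second mechanism to explain without a clear benefit for this readout. Interferon-gamma does deplete tryptophan, through host indoleamine dioxygenase, but costs you a titration and a pretreatment to model an immune response that the practical doesn't need.

Go with the first option as written: rinse at 18 hours and give six hours in the tryptophan-free medium with dialyzed serum. There is nothing to order.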